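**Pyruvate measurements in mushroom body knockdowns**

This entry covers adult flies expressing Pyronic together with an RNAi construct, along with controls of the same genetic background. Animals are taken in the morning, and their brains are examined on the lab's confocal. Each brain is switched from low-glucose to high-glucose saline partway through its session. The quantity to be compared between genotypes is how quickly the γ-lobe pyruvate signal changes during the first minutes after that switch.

Image these brains live. When a project needs only relative resting levels, insisting on living tissue creates needless scheduling trouble, since brains can be dissected in PBS, fixed for 30 to 45 minutes in ice-cold 4% paraformaldehyde and imaged afterward. Here the measurement is a rate following a solution change, which requires repeated readings from tissue that is still metabolizing.

1. **Alternate genotypes within a consistent morning window.** Spread the work over several days if necessary, with both groups represented daily, so that neither clock time nor batch tracks genotype.
2. **Dissect in physiological saline and secure the brain in the chamber.** Allow the same settling time for each preparation, because handling disturbs metabolism.
3. **Match the two solutions.** Keep pH, temperature, osmolarity and flow equal, since changes in these can affect the tissue or its fluorescence.
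4. **Record a stable baseline.** Excite the donor near 458 nm and collect donor and acceptor emission every few seconds. Use low power to limit bleaching.
5. **Switch solutions and continue recording.** Measure the chamber's exchange time beforehand so that plumbing delay is not mistaken for biology.
6. **Correct motion and background, then calculate R = YFP/CFP.** Outline the γ lobe separately, because neighboring lobes may behave differently.
7. **Calculate S(t) = (R₀ − R(t))/R₀, where R₀ is the baseline mean.** Pyruvate binding lowers FRET, so this makes accumulation positive.
8. **Fit the early slope over the same interval in every brain.** Compare one slope per animal, because successive frames are not independent replicates.
9. **Include sham switches and finish with a pyruvate application.** The sham reveals drift, while a fall in R with pyruvate confirms that the sensor responds.

Report the slope as a change in sensor signal per minute. It reflects production minus removal and also depends on starting sensor occupancy, so it is not an absolute glycolytic flux.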